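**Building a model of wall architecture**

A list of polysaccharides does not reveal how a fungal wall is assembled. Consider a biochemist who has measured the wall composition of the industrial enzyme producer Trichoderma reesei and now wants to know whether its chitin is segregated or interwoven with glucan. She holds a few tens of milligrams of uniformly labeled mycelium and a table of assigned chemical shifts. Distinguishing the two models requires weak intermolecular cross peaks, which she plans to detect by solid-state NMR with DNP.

Grind the mycelium in the biradical solution for 10–15 minutes, and confirm that the wall is enhanced before collecting any data for the model. It is tempting to regard the wall as a sponge that will take up radical if given time. Yet simple mixing can leave its signals entirely unenhanced, regardless of how long it lasts. The probable cause is that tightly associated, partly hydrophobic polymers are hard to reach without mechanical force.

The consequence for modeling is serious. Grinding can raise sensitivity about thirtyfold, equivalent to some nine hundred times more averaging. Without that gain, real contacts may vanish into the noise, and an interwoven wall may be mistaken for a segregated one.

Begin with a fresh solution of 10 mM AMUPol in d8-glycerol, D2O and H2O, mixed 60:30:10 by volume. Add 50 µL to approximately 5 mg of washed, damp mycelium, and grind thoroughly with a pestle for the whole period. Fill a 3.2 mm sapphire rotor with approximately 3 mg of the hydrated product and bring it to about 100 K.

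Next, acquire carbon cross-polarization spectra with and without microwaves under otherwise identical conditions. Evaluate ε = I(on)/I(off) and the buildup time at the anomeric resonances between 99 and 105 ppm. Glycerol resonances describe only the surrounding solvent. A well-prepared wall shows ε of about 30 and builds up in 3–5 seconds. When the wall responds weakly, particularly if it builds up slowly or the solvent responds strongly, repeat the grinding. When neither responds, inspect the radical and the microwaves. Correlation experiments can be planned once the sample passes, and may each take from several hours to about a day.

These figures have a limited experimental basis and should be checked for each fungus. Fresh cells may reduce the radical, a risk best met by careful washing and cold grinding. Finally, any claim about native architecture should be supported by conventional spectra of both unground and ground material.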